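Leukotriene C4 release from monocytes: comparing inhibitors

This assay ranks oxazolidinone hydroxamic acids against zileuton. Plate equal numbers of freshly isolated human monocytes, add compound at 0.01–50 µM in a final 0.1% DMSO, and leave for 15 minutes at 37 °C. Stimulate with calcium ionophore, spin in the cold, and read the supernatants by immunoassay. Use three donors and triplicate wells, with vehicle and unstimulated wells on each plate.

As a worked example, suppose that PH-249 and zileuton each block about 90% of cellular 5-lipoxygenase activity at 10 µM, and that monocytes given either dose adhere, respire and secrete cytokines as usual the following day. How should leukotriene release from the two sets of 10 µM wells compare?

The two sets of wells should release about the same amount of leukotriene C4, each roughly 10% of the vehicle value once the unstimulated background is subtracted.

Ionophore raises intracellular calcium, which frees arachidonic acid and activates 5-lipoxygenase. The enzyme makes leukotriene A4, which is joined to glutathione and exported as leukotriene C4. Both compounds restrict the same required step to the same degree, so release should fall similarly. Because the 90% figure refers to activity within cells, it already allows for differences in uptake.

Injured cells could also release less leukotriene and flatter an inhibitor. However, damage severe enough to matter during this short assay would hardly leave monocytes adhering, respiring and secreting normally the next day, so the fall can be attributed to enzyme inhibition.

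Express each result as a percentage of that donor's vehicle control, since absolute output varies between people. Record the compounds as about equally effective at 10 µM, and rank their potency using IC50 values from the full dilution series.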